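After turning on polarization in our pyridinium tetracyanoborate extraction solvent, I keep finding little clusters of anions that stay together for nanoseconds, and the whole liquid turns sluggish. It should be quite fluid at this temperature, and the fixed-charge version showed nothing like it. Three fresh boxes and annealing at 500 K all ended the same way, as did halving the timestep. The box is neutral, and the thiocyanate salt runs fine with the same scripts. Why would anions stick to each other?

My best bet is the anion's charges, if they came from a potential fit such as CHelpG. These can work in fixed-charge tetracyanoborate yet cause clustering with polarization. The reason is uncertain, but induced dipoles may amplify fitting errors on the buried boron and carbons. Your tests largely exclude packing and timestep, and thiocyanate only vouches for the scripts.

Calculate atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, which avoids that fit. Average equivalent atoms, keep the total at −1 and enter them before adding Drudes. Rerun with nothing else changed, then check the anion-anion RDF, density and diffusion.

If clusters remain, measure the closest intermolecular contacts and Drude displacements inside one, then compare with free anions to separate these causes:

1. Induced dipoles may be overwhelming the repulsion. Heavy-atom contacts below about 2.8 Å and displacements approaching 0.2 Å suggest a nitrogen is caught by a neighbour's positive carbon or boron. Check that intermolecular Thole damping covers every new type, and restore any missing or tiny Lennard-Jones repulsion.
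2. Attraction may be counted twice. Normal contacts and displacements with excessive density suggest unscaled Lennard-Jones terms, which already include some induction. Inspect the final pair coefficients and correct the fragment assignments. Scale only cation-anion pairs, or density can end up too low and diffusion far too fast.
3. The polarizabilities may be exaggerated. Compare the whole anion's polarizability with DFT.

Then extract a stuck pair and scan its separation with both your model and dispersion-corrected DFT. It should be repulsive, so a well found only in your model confirms the fault. If they agree, repeat with a neighbouring cation included, since it may be bridging them.

Should the clusters survive those fixes, fit pair-specific repulsion to the scan, and use the fixed-charge model meanwhile.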